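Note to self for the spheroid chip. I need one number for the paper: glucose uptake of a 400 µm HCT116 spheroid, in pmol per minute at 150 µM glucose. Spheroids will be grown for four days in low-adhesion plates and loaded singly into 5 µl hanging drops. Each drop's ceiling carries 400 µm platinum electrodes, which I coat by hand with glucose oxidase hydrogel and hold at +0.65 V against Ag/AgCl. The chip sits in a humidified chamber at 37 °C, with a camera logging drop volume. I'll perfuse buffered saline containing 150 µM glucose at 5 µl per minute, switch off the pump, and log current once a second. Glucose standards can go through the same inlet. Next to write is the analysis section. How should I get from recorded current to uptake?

My drop holds 750 pmol of glucose, and the easy route is to convert current to concentration and multiply the initial slope by volume. Evaporation could distort that, but the chamber is humidified and the camera lets me correct for it. Oxygen limitation of the enzyme seems unlikely at such low glucose in a drop open to air. Hand coating just means that each electrode needs its own calibration at 37 °C.

But flowing standards are continually replenished, and my measurement is made in a still drop. Stopping the pump changes transport to the hydrogel, which keeps consuming glucose, so current can fall without any spheroid. At two electrons per peroxide, each nanoamp represents about 0.31 pmol per minute. That is only a lower bound on sensor consumption, because some peroxide escapes. I need empty-drop transients on the same electrode.

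Can I just subtract them? The spheroid is a localized sink some distance from the ceiling. Assuming a 1 mm separation and a typical diffusivity of 9 × 10^-4 mm² per second, distance squared over diffusivity is nearly 20 minutes, so the early local slope won't represent the whole drop. Cells also destroy peroxide. Escaped peroxide could accumulate and support the current in an empty drop but be scavenged in a loaded one, which I would misread as extra uptake. I don't know that this matters, but it is cheap to measure.

I'll get uptake by fitting the stopped-flow trace with a diffusion model of the measured drop, containing both the sensor and the spheroid as sinks. Stopped-flow standards in that same drop before loading will fix sensor response and consumption. I'll leave one electrode with enzyme-free hydrogel to correct for background peroxide in both runs. Letting spheroid uptake vary with concentration, I'll report its fitted value at 150 µM, averaged across spheroids. I'm confident in this approach, though unsure how large the corrections will be.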